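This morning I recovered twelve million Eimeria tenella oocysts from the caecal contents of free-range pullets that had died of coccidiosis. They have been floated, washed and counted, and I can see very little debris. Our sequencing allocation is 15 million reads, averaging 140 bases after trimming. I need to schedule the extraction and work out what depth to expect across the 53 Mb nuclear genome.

The natural first move is to extract today and divide total bases by genome size, which predicts about 40×. However, a sequencer samples all the DNA in the tube, so the proper expression is:

Depth = reads × trimmed length × f ÷ genome size.

Here f is the fraction mapping to the parasite nucleus. It is approximately N ÷ (N + O + C), where N, O and C are the masses of nuclear, organellar and contaminating DNA.

Sporulation takes each oocyst from two nuclear genomes to eight, so growth in N can improve f fourfold at most. O ends up at only about 6% of parasite DNA and gives no reason to hurry. That leaves C, which can be so large after cleaning that depth falls well below 1×. Weeks of storage can raise depth a few dozen-fold, mostly long after sporulation, probably because host and bacterial DNA decays. The procedure follows from this.

1. Put the oocysts into 2% potassium dichromate today and agitate at about 21°C.
2. Confirm roughly 90% sporulation on day three.
3. **Keep incubating until about five weeks after harvest.** Stopping at around 16 days may sacrifice a third of the coverage. Avoid freezing, which should preserve C.
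4. Wash away the dichromate. Bleaching is a reasonable addition but an unproven substitute.
5. Disrupt with 0.5 mm glass beads, initially in three 30-second bursts, and extract.
6. Check the yield. At 0.5 µg per million, your sporulated oocysts hold about 6 µg. A large excess points to C, whatever the absorbance ratios.
7. Measure f in a shallow pilot, or else plan on roughly 9× from your allocation.
8. After sequencing, check the mapped fraction and classify the unmapped reads.

Support for this schedule is narrow, and the optimum is unknown. You can test it by running qPCR on weekly extracts and proceeding when parasite nuclear copies per nanogram stop rising.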